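Pooled screens are meant to find the genes that make mouse stem cells differentiate. Potent genes act within a day, but their cells then divide slowly and die more often. Harvest after several days, and the strongest candidates have been crowded out.

Dog stem cells forming blood offer another brief opportunity. Progenitors appear around day seven and can be gone by day nine, although floating cells keep accumulating. Why they come so early is unknown. The shared pattern is that the thing sought dwindles while the culture carries on.

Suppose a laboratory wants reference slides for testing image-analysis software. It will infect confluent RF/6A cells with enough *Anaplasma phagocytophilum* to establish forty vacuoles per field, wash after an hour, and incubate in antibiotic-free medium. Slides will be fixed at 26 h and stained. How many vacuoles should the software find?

This plan also collects late, leaving time for its target to disappear. Vacuoles correspond to the potent cells and the progenitors, though they are lost by emptying. Release starts at about 18 h, removing primary vacuoles and seeding small secondary ones. Expect something nearer ten than forty, for which sound software might be blamed.

Earlier harvesting helps with the stem cells, but here the supported remedy is to halt the loss. Add chloramphenicol to 105 µM at 16 h, which blocks release, and leave it on until fixation at 24–26 h. The slides will then hold a single round of full vacuoles.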